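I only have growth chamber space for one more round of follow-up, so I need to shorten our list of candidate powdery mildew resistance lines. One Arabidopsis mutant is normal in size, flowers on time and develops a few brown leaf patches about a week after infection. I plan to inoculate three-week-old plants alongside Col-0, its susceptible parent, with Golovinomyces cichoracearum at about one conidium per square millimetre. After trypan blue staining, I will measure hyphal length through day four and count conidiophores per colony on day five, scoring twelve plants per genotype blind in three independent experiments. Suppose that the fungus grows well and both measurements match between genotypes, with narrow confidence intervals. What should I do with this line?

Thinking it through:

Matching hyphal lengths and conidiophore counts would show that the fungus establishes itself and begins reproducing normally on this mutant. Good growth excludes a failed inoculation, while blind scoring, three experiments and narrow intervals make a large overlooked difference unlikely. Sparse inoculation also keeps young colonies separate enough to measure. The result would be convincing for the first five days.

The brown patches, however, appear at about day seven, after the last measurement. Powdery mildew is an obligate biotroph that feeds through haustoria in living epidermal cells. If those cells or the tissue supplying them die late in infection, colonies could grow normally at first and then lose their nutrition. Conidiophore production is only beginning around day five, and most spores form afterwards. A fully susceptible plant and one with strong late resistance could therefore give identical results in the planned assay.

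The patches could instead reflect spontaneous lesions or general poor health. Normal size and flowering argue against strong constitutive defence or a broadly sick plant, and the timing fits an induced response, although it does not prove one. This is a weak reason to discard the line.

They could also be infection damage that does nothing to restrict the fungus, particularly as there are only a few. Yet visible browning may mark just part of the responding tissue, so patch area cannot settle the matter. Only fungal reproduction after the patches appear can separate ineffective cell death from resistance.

But why are there only a few patches, and would waiting longer be enough? At one conidium per square millimetre, very few epidermal cells are attacked at first. If infection triggers the browning, its extent and perhaps its speed could depend on how many cells are attacked. Sparse colonies might sporulate freely before much tissue dies, whereas a dense infection might provoke enough necrosis to restrict them. Even a late match could therefore mislead at this density. The set-up cannot show whether this mutant behaves that way, but the last round should allow for it.

Keep the line, and inoculate it alongside Col-0 much more heavily, at around 100 conidia per square millimetre, with a small sparse set for comparison. Colonies will merge, so count conidiophores per unit leaf area at about day seven. Check that patches formed a few days before harvest, and delay scoring if they have not. Resistance remains only a possibility, but matching sporulation under those conditions would be reasonable grounds for dropping the line.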